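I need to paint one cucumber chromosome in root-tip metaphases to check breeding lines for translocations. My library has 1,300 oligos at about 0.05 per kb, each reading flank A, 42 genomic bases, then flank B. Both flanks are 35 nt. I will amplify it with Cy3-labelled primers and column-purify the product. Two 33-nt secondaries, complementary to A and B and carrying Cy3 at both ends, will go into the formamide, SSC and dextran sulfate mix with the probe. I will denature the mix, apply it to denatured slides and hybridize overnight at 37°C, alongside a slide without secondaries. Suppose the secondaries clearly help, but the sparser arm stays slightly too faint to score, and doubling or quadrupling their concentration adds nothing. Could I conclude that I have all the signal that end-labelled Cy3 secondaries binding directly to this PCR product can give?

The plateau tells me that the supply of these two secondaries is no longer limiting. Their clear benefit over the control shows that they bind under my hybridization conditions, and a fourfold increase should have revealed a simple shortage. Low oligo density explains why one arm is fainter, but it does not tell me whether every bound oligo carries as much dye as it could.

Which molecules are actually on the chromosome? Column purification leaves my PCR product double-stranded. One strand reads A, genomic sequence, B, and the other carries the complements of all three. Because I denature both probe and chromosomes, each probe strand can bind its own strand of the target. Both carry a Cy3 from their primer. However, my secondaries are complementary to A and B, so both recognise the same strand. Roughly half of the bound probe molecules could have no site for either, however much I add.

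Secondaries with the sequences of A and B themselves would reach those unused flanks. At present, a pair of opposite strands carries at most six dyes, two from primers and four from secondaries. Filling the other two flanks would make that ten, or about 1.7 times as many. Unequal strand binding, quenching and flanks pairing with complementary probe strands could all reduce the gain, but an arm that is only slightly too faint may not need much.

Do the new secondaries need their own incubation, given that they can anneal to the existing pair? That turns on competing reactions in a viscous formamide mix, which I cannot settle on paper. The answer comes from a small amount of experimental data on double-stranded oligo paints, where a single hybridization containing all four gives a brighter result than one containing two. The size of the improvement is poorly defined, but it tends to show most in sparse regions like my faint arm.

I will order the two opposite 33-mers, labelled with Cy3 at both ends, and combine them with the originals in a 10 µM working solution. I will use about 1 µL of this with 1 µL of probe in a final 20 µL, denature it all together, and keep the same overnight hybridization at 37°C and the same washes. A parallel slide with only the original pair, imaged with unchanged settings, will reveal what I have gained.

The answer is therefore no. Raising the concentration did nothing for the half of the flank sites that my secondaries could never bind.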